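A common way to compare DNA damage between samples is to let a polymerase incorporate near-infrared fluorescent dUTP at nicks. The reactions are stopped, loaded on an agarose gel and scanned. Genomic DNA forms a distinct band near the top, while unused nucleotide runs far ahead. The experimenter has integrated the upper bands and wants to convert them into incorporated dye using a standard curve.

Nothing was purified between labeling and loading. Dye-dUTP stocks can contain fluorescent contaminants that comigrate with genomic DNA, so intensity is I = kn + B, with calibration slope k, incorporated dye n and contaminant signal B. Calibration returns n + B/k, an overestimate. To remove B, repeat the reactions and pass each through a P30 gel-filtration spin column before loading.

The evidence is limited to agarose, with CF680R-dUTP consistently affected and Atto680-dUTP affected in some batches. Check your own stock by running full-dye no-DNA and no-polymerase controls with and without cleanup.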